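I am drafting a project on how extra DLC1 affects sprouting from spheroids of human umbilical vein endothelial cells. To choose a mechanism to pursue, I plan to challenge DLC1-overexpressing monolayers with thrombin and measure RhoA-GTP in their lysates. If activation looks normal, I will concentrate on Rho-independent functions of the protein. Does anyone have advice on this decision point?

Image the expressing cells during stimulation before dropping Rho. In these cells, overexpressed DLC1 blocks the basal membrane's Rho response to thrombin even though lysate pull-downs show activation, so your rule would send you away from Rho prematurely. Use total internal reflection fluorescence with weakly expressed dT-2xrGBD, an active-Rho sensor. Capture frames 10 seconds apart for 3 minutes before and 12 after thrombin, then compare baseline-normalized signals at 2 minutes in control, wild-type and GAP-dead R677E cells. Linking that block to sprouting takes its own experiment, so put R677E into your spheroids as well.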